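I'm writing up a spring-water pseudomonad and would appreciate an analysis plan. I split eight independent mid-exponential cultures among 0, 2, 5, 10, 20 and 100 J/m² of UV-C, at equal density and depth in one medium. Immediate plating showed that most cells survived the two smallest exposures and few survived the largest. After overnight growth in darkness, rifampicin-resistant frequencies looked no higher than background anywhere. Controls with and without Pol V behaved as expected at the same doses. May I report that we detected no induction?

Resistant colonies come from mutants that were already present or that arose after treatment, and either kind must survive to be counted. When a sensitive isolate receives only a harsh dose, potential mutants can be lost while the remaining cells grow back, producing a misleading negative. Most of your cells survived 2 and 5 J/m², however, so excessive killing cannot explain the flat response there. You can proceed with the ordinary analysis.

1. Convert colony counts to cells per millilitre using the dilution and volume plated. For every sample, divide the resistant count by the total viable count after regrowth.
2. Take the median of the eight frequencies at each dose and divide it by the unexposed median. This gives fold induction.
3. Compare each dose with zero using a rank-based test. Because you split the cultures, a Wilcoxon signed-rank test is suitable. Adjust for the five comparisons, for example with Holm's correction.
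4. Calculate survival from the immediate platings by dividing each exposed count by its unexposed counterpart.
5. Process both controls in the same way, and tabulate dose, survival, induction and adjusted P value for all three strains. Show the individual frequencies too, so readers can judge how small an effect might have escaped notice.
6. If the calculations agree with your impression, write, "UV-induced mutagenesis was not detected between 2 and 100 J/m² under these conditions."

Nothing you describe calls for another experiment. You would go lower if the smallest dose killed heavily or gave the strongest induction, and neither applies. The killing at the top dose and the behaviour of your controls also show that UV reached the cells.

Keep the claim to the phenotype you measured. Whether the isolate carries a functional Pol V is a separate question that needs genetic evidence.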